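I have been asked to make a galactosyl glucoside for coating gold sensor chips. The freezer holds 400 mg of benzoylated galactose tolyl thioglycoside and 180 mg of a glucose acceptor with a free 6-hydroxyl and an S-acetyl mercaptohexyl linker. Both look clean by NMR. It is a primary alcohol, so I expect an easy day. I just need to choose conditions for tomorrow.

Promoters that activate thioglycosides seek sulfur, and my linker has a thioester. Adding NIS/TfOH or p-TolSCl/AgOTf to both partners together could therefore give almost nothing. I will spend the promoter first by treating the donor alone, in dry dichloromethane over sieves at −78 °C, with 3 equivalents of AgOTf and exactly 1.0 of p-TolSCl. Once TLC shows no donor, I will add 0.9 equivalent of acceptor and warm to −20 °C. Roughly 70% is possible, but the evidence is narrow and attack on the thioester is only inferred, so I will try a small portion first.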